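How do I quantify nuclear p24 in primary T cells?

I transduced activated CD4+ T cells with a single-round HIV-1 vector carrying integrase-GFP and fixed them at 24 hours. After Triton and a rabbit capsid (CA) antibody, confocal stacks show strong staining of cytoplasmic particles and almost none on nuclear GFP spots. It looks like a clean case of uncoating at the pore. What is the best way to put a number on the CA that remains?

You can't infer uncoating yet. CPSF6 covers nuclear capsids and keeps antibodies off, a problem your cytoplasmic particles don't have. Your cells need both PF74, which displaces CPSF6, and methanol extraction. Either works alone in HeLa-derived cells. The double requirement is unexplained and established only for SupT1 and activated primary CD4+ T cells, so other types, including macrophages, need separate validation.

1. At 22 hours, add 15 µM PF74 to live cells for 2 hours at 37°C. Run DMSO in parallel.
2. Settle the cells on coated glass with the drug still present. Fix in 4% formaldehyde for 15 minutes and wash.
3. Extract in ice-cold methanol for 10 minutes. Don't assume Triton substitutes for it.
4. Wash in PBS, block and stain.
5. On the first run, include neither treatment, each alone and both. Confirm that GFP survives methanol and that PF74 strips CPSF6 from nuclear spots without changing extranuclear CA. Losing CPSF6 does not by itself prove that the antibody has access.
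6. Count GFP spots per nucleus against DMSO, since labs differ on whether PF74 makes them disappear. Try shorter pulses and keep the shortest effective one. Thirty minutes is enough in HeLa-derived cells but needs testing in yours.
7. Segment in 3D on GFP so that CA-negative spots count. Divide each spot's mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample.

Expect roughly 0.5 at the nuclear envelope, because only half of a virion's CA forms the capsid. Nuclear values may exceed 1, as capsids often share a confocal spot. CA per capsid and integrity therefore need higher-resolution imaging.

Finally, PF74 can itself open capsids, expose viral DNA and shift complexes out of speckles. Use samples without it for location, integrity, DNA exposure and native CPSF6 association.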